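A fermentation scientist would naturally assume that a slow-growing mutant is inherently impaired. But Corynebacterium lacking its lactate-making enzyme, which struggles in oxygen-limited tanks, recovers when urea is restored to the medium, possibly because it gains nitrogen or carbon dioxide.

Likewise, E. coli engineered to divert carbon into mevalonate can yield less than its parent on glucose alone, yet more when given amino acids, probably because these support enzyme production. Both mutants need more than a recipe that satisfies their parents.

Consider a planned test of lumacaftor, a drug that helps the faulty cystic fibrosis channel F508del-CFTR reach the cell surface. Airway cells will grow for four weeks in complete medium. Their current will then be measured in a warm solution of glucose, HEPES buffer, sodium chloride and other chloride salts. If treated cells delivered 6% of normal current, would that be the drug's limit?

Again a mutant meets its normal counterpart in a minimal mixture, where an unmet need can pass for a fixed defect. The counterpart of urea here is phosphate, although it probably aids channel opening instead of growth. The drug would look weaker than it can be.

Without phosphate, lumacaftor-rescued current is roughly 2.5 to four times smaller, while normal current holds steady, so 6% is probably an underestimate. Phosphate in the growth medium gives no protection. Put about 3.6 mM in both recording baths, and retain sodium on the airway-facing side, where the effect requires it.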